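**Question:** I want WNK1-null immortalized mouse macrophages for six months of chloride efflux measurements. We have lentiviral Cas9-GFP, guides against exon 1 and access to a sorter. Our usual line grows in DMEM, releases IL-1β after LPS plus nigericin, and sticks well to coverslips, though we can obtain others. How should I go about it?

**Best answer:** Whatever you edit must multiply for weeks before you inspect it. Any change that costs its carriers becomes rarer during that time. Some root bacteria, for instance, lose a marker plasmid once antibiotic is withdrawn, and unmarked descendants accumulate.

Your costly change is the knockout. WNK1 limits the ion loss that activates the NLRP3 inflammasome, and the IL-1β response shows that your line has that pathway. Nulls probably die by pyroptosis, so you would probably recover only wild types and heterozygotes, and blame the guides.

Efflux measurements don't need the inflammasome, so start from a line lacking NLRP3, ASC or caspase-1, where about one clone in five is null. Transduce, sort GFP-positive cells and screen 30–40 clones. Confirm loss by sequencing and immunoblotting, and take control clones from the same deficient parent.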